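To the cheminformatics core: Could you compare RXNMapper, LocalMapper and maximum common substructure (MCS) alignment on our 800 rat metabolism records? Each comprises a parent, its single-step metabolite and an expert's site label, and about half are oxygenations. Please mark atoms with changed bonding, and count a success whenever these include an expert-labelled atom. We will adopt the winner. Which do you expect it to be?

Reply: Your records ask each method to explain a product from only some of its ingredients. A method that makes up the deficit by reassigning existing parts will report extra changes, and a score that ignores extras will never penalise it.

The ingredient missing from your oxygenations is the oxygen source. RXNMapper can place a parent's carbonyl oxygen in the new hydroxyl, marking false sites alongside the real one. Under your rule that is a success, so it may well beat MCS, and you could adopt the least exact method.

On exact agreement, we expect MCS and LocalMapper to tie at around two-thirds, with RXNMapper near half. Its partly correct labels should be about three times as frequent as those from MCS, probably through this reassignment. The tie is known from experience and does not follow from that explanation. These expectations draw on just one database, so your figures may differ.

We suggest reporting three fractions for each method: exact matches, partial matches, and matches only to a neighbouring atom. Choose on the first. We will also open the partial matches to see whether parent atoms have been mapped into added groups. Until then, please build on MCS.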